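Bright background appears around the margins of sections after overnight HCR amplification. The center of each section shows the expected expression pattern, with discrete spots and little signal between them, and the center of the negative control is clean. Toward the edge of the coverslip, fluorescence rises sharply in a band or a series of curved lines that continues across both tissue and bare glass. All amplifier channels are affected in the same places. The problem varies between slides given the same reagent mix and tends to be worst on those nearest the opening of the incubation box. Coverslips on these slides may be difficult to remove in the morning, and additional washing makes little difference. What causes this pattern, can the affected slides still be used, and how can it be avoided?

The amplification solution is drying at the coverslip edge, depositing concentrated hairpins in tide lines as it retreats.

The deposits rarely wash out, but central regions are usable if their signal and background match unaffected slides. Exclude the band plus a consistent margin, and restain a fresh section if it crosses the region of interest.

To prevent it:

- Use a sealed, level box lined with wet towels, away from heat and drafts, and leave it closed overnight.
- Apply enough solution, about 100 µL for a 22 × 22 mm area, keeping tissue well inside the edges.
- Cover with Parafilm, or use an adhesive hybridization chamber if drying persists.

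Soak stuck coverslips in 5× SSCT until they float free, because prying tears sections. A buffer-only slide left overnight near the opening will confirm the fix.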